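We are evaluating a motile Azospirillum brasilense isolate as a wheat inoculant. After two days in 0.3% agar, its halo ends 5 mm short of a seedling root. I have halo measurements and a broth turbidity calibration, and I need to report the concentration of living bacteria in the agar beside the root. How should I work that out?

Count that agar directly, because swimmers may already be abundant there. Around Bradyrhizobium diazoefficiens, clear agar can carry about 10⁷ CFU/ml at 4 mm out and 10⁸ between colonies. Extrapolating steeply from a broth visibility threshold can miss the outer value a hundredfold. Those figures may not transfer to Azospirillum, so run a pilot.

Sample beside the root first, then toward the halo. Disperse 100 µl in 900 µl of diluent and plate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. Report colonies ÷ (0.02 ml × total dilution), using an uninoculated plate as your blank.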